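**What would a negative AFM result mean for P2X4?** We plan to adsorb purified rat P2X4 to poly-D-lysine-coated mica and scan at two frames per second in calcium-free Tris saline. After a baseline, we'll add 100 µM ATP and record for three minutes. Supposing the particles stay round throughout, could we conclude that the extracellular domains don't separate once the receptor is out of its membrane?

**Best answer.** You'd be looking for movement in something you have deliberately stuck down. The contacts that stop a molecule from sliding can also hinder its parts from rearranging, and a charged support may capture an oppositely charged ligand. Either could make a working protein look dead.

Your support is strongly positive, ATP is negative, and the subunits have to move apart to give a signal. Round particles could therefore lead you to blame the missing membrane for what is probably the coating's doing, although the mechanism hasn't been isolated.

On poly-D-lysine, expect no clear change at 100 µM ATP. P2X4 needs about 1 mM and minutes there, yet responds to uncaged ATP in seconds when loosely adsorbed. Treat uncoated mica with 1 M KCl in 10 mM Tris-HCl, pH 8.0, for 30 minutes, rinse into your imaging buffer, and adsorb the receptor. Add 200 µM caged ATP and uncage while scanning. Many particles will wander, so find them in every frame and average about ten per time point before deciding whether the domains separate.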